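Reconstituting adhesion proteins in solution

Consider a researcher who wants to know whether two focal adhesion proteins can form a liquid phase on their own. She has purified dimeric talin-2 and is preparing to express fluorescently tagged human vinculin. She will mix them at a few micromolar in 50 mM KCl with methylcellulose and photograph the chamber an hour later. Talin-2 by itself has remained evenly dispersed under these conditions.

Her result depends chiefly on how open the vinculin is. Two contacts fasten its head to its tail, and both must be disrupted for it to condense closed talin-2. She should express the full-length protein with the head substitutions N773A/E775A and the tail substitutions K944Q/R945Q/K1061Q. The conventional "activated" mutant, N773A/E775A alone, retains one contact and would give a misleading negative. So would the talin-binding D1 fragment, which probably cannot join talin dimers into a network. The rule holds for low-salt, crowded solutions and should not be assumed in cells.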